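A single sulfur-containing group may decide whether a vial of alpha-1-antitrypsin works in an inflammation assay. Blood cells treated with some preparations of this protein yield a fluid that dampens an inflammatory signal. Other preparations do little at the same concentration, probably because their purification leaves that group capped.

Margarine makers face a surprise of their own. A green tea extract added as an antioxidant can acidify the spread's water far beyond what its declared compounds predict, possibly because the supplier includes acid. The chemistry differs, but in each case the name omits something that governs the result.

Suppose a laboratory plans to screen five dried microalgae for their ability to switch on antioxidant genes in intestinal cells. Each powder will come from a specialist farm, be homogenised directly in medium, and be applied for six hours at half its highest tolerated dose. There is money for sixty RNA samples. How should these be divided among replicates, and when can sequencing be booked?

Again, purchased products are standing in for named substances, so quirks of manufacture can be reproduced in every replicate and read as biology. The algae occupy the place of the protein and the tea antioxidants, while dried cultivation residue resembles the suspected acid. If residue sets the tolerated dose, a promising alga could be diluted until it looks inactive.

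The protein's problem probably lies within the molecule, but this one can be rinsed off. Much of the toxicity of algal powders can come from washable material, possibly growth-medium salts, and washing can erase even a hundredfold difference between them.

Sequencing should therefore wait for a dose pilot. Wash every powder twice at 10% w/v in isotonic medium, keeping the cells whole, and only then homogenise. Titrate washed and unwashed extracts from 1% to 0.0001% for six hours, and confirm viability at half each washed limit. Then book ten independent runs, each containing the five washed extracts and a medium control.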